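A food scientist naturally assumes that a gel which squashes easily has a weak protein network. Yet thick legume suspensions trap air, and heating enlarges the bubbles, which probably soften the gel. Stiffness under tiny deformations is less affected by voids and helps to separate the explanations. When two properties feed one reading, a different kind of test is needed.

**Exercise**

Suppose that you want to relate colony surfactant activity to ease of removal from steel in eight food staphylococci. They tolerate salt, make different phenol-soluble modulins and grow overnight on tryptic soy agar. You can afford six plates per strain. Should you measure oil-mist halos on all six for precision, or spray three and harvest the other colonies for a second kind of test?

**Solution**

Halo width, like gel hardness, has two contributors, so strains can differ in score without differing in the property of interest. Activity corresponds to network strength, and poor movement across agar lowers the reading much as voids seem to. Sparingly soluble modulins apparently stay beside the colony, so the strain with the most active extract may show a lesser halo. That could hide or distort a relationship with removal from steel, and six replicates would only repeat the bias.

Take the second option, and make the extra test drop spreading, which requires no passage over agar. Use three independent cultures, each supplying one plate per assay. Scrape each unsprayed colony into 500 µL of sterile water and vortex for 10 seconds. Pipette 20 µL onto flat Parafilm and record its diameter at one minute, with water and 1% SDS for reference. Plot removal against drop diameter and halo width separately.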